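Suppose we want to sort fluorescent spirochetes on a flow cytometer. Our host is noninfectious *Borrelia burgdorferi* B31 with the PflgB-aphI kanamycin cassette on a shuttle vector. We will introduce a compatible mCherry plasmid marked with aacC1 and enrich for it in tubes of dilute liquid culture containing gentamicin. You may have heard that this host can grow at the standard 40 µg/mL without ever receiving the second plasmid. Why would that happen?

The likeliest culprit is the kanamycin cassette itself, though the strain could have picked up a spontaneous change. Stopping this host in liquid takes about 80 µg/mL gentamicin, roughly four times what strains with unrelated markers need, so growth at 40 does not prove transformation. Before electroporating, test twofold doses from 10 to 320 µg/mL on your host, matching the enrichment's density, medium and duration. Keep 40 if it stops growth. Otherwise, first try a dose of 80 or more that does, with a no-DNA tube alongside.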